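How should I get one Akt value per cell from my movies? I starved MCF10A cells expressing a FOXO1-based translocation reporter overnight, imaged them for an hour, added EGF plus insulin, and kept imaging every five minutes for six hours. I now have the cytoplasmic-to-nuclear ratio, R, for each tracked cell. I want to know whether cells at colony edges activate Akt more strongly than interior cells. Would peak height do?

Leave the first hour after stimulation out of your score, even if the peak falls there. Under these conditions, the reporter takes about that long to become Akt-specific. Other kinases probably cause some early export, so a taller peak at the edge need not mean more Akt. Baseline subtraction cannot fix this, because the stimulus itself creates the extra signal.

For each cell, take median R over 90-360 minutes and subtract median R over the hour before stimulation. If a cell divides, end its trace about 75 minutes before the sharp mitotic drop.

To validate that window, image unstimulated wells beside stimulated wells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses. At each time, divide the population median change from baseline under each drug by that under vehicle. Begin scoring once both fractions stay near zero. Expect inhibited cells to rise briefly before settling low, which alone does not indicate drug failure.

Finally, check whether traces bunch at a ceiling, which could hide an edge effect. If so, use less growth factor or record longer.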